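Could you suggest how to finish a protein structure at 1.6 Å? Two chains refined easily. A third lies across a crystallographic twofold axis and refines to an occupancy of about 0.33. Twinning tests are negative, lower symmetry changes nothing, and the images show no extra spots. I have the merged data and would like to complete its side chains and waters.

That chain's density is superimposed on its mate's at any contour, so rebuild in a temporary tripled cell. Triple an axis allowing clash-free packing in the same space group and reindex accordingly, for example (3h, k, l). Include three translated copies of each ordered chain and the third chain once, all fully occupied. Crucially, extend the existing free-R flags to unmeasured reflections, so REFMAC5 fills them with calculated terms and separates the densities. Keep translated copies identical every round, and validate carefully, because the map is model-biased. Collapse to the true cell, restore occupancy 0.33, refine against the original data and deposit.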